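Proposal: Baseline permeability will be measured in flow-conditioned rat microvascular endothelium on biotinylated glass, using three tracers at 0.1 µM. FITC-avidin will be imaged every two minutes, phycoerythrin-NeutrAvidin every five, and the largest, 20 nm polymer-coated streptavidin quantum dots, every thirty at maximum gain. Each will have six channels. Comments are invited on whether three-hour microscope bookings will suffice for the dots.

Review: This timetable is built on a ranking by size. Such rankings hold when everything squeezes through the same openings. A bulky species with access to a much greater area can overtake a small one confined to narrow slits.

The proteins here use the junctions, but the dots seem to cross the broad cell bodies, an ability tentatively attributed to their coating. Placing them below the large protein underestimates their apparent permeability more than tenfold. At maximum gain, the detector could be saturated by the first half-hour image, leaving no slope to fit.

Size orders only those tracers that share a route. Plan for the dots to be fastest, at about four times the avidin value, and drop the long bookings. Image all three tracers every two minutes for about twenty minutes, flushing out free tracer each time, and set the gain in a pilot channel. Use the freed hours to overlay deposits on cell outlines and to run biotin-free controls, since dots retained in cytoplasm resemble captured ones. Until capture is confirmed, label their permeability as apparent.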